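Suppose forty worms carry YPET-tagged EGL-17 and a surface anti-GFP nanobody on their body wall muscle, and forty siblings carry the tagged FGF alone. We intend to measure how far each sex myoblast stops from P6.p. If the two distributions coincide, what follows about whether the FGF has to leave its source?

Work backwards from the measurement. Position depends on ligand exposure, exposure depends on how much ligand is intercepted, and interception requires capture. Matching distributions can therefore arise because dispersal is unnecessary, because enough ligand still arrives, or because nothing is caught.

Only imaging separates these cases. Compare ligand on muscle with and without the trap, then, if it accumulates, measure depletion in the myoblasts. This pairing fails at the first step: muscle Morphotrap does not visibly capture YPET-tagged EGL-17, and migration stays normal although dispersal is required. Nothing about dispersal follows from the match.

An informative perturbation must bypass tag recognition. The receptor EGL-15(5a), expressed in body wall muscle, collects EGL-17 and partly depletes it, mispositioning about half the myoblasts. Anchoring endogenous EGL-17 to the membrane blocks dispersal and disrupts migration in essentially all of them.

Replace the nanobody group with egl-17::mNG::nlg-1TM animals. As the activity control, express the tethered form in muscles touching the myoblasts of otherwise wild-type worms, where it disrupts migration as free ligand does.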